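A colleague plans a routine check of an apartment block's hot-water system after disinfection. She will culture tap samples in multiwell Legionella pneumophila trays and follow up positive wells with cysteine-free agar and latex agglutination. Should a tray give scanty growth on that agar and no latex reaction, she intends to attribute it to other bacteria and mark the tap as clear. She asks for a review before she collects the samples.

Rejecting a tray on those two findings is standard practice, but it assumes that a well containing L. pneumophila will pass at least one of the tests. In Legiolert-enriched Southern Nevada groundwater, some such wells fail both, growing weakly without cysteine and leaving Oxoid latex unreacted. Hot-water systems lie outside that experience, so she should allow for the same failure here.

The main revision is to keep these taps presumptive and identify the species in the tray fluid, using mip qPCR or MALDI-MS. Neither relies on the traits in question, and using fluid saves at least two days of colony isolation.

For qPCR, she should spin 1 mL from a large positive well (13,000 × g, 2 minutes) and heat the pellet in 200 µL molecular-grade water (95°C, 10 minutes). A 10 µL species-specific mip reaction takes 1 µL of this, 5 µL SsoAdvanced Probes Supermix, 0.4 µL of each primer, 0.25 µL of 20 µM probe and water.

She should report any confirming tap as still positive, and clear a presumptive tap only after additional positive wells also fail to confirm.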